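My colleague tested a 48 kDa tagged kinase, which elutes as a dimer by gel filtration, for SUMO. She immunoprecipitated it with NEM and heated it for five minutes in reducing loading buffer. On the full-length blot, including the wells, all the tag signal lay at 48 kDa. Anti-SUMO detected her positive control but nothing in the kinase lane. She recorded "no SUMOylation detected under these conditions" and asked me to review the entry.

Her conclusion stands. SUMO can be hidden from antibodies when a protein stays oligomeric through SDS-PAGE, and such samples call for prolonged incubation in 2× SDS loading buffer to release monomers. This kinase already runs entirely at its subunit mass. Although it pairs up in solution, ordinary preparation has separated it, leaving no oligomer on the membrane to conceal an epitope. Longer heating would only risk damage. She protected the conjugates with NEM and her positive control worked, so she should keep her protocol and report the result as written.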